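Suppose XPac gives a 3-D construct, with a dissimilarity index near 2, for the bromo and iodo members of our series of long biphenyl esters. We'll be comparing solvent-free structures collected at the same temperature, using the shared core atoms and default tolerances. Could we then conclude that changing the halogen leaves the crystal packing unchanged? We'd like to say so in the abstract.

Many referees would ask whether included solvent makes the crystals differ, but yours contain none.

The harder issue is what that index would be calculated over. When a method first selects the things that correspond and then measures their agreement, a good figure tells you how well they fit, and nothing about how many were rejected.

XPac could select every other ester molecule. That subset is periodic in three directions, so it qualifies as 3-D even if the molecules between are oriented quite differently. Your abstract would then deny an effect of the halogen on a crystal that is half rearranged. On that result alone, you could claim only a shared 3-D construct.

To go further, open the construct and establish that all molecules belong to it. Follow with a Mercury overlay, but don't settle for the default 15 molecules, since long esters can match that many within a double layer that stacks differently. Use 20 to 30, enough to extend visibly beyond the layer, with molecular differences allowed and initial tolerances of 20% and 20°. If nothing is skipped and every molecule overlays, call them isostructural, quoting the index, count and RMSD. Otherwise, describe what is shared and how the remainder differs.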